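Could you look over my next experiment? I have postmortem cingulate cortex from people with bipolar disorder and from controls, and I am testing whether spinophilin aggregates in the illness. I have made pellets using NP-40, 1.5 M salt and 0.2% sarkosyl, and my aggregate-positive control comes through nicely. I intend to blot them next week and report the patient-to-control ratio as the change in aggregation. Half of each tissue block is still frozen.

Use that frozen tissue for a more stringent preparation. Spinophilin binds actin, so your present pellets may mostly contain its functional pool, and your ratio could drop even if patients have more aggregates. Your positive control cannot reveal that problem.

Pilot sequential cold washes in 0.5% Triton, 1.6 M sucrose with Triton, 1 M NaCl with DNase, and 0.5% sarkosyl. Tune them until the pellet shows no actin yet still contains your control aggregate. Then process every brain that way, and let those pellets answer the aggregation question.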